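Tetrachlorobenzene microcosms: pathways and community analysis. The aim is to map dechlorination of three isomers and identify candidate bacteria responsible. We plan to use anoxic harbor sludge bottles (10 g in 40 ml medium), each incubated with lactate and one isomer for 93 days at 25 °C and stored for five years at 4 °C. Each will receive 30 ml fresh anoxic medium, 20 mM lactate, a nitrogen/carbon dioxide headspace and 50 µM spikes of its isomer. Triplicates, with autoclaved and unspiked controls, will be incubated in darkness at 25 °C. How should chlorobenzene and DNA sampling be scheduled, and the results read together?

My first question is whether the dechlorinators survived five years. Cold, anoxic sediment favours persistence, and even a hundredfold loss costs only about seven doublings, roughly weeks. I expect a lag rather than failure, although the revived community may differ from the original.

Ordinary sampling assumes dissolved substrate and a clean starting point. Sludge sorbs tetrachlorobenzenes and may retain old products and DNA. These could rival the new signal, so I would extract whole slurry, account for headspace losses and read changes against time zero and the controls.

I also wonder about lactate, which is 400 times more concentrated than the isomer. Fermenters will dominate growth, while each spike supports only roughly a million to ten million dechlorinators per millilitre. That could be obscured in relative abundances, but should be measurable by qPCR, especially after repeated spikes.

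I would proceed, measuring chlorobenzenes before and just after spiking, then weekly, and every two or three days once products appear, allowing three months or more. I would collect matching DNA samples at time zero, during the lag, during each dechlorination step and after depletion, sampling unspiked bottles on the same days and respiking active ones two or three times. Pathways follow from the order and molar balance of new products absent from autoclaved controls, with intermediates fed separately where branches converge. Candidates are taxa whose absolute abundance rises with a particular step and exceeds that in unspiked bottles, which identifies likely dechlorinators without proving their role.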